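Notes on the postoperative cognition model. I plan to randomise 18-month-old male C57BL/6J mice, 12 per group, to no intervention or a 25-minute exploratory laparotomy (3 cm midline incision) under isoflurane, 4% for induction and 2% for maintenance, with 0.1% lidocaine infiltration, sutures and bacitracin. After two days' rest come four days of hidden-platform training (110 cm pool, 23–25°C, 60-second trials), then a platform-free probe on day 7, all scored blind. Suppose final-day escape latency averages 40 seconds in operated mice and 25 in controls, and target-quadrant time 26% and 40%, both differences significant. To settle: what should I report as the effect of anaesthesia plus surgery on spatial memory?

An operated mouse spends about 25 minutes under isoflurane, losing heat unless warmed, and clears most of the anaesthetic soon after waking. The lidocaine fades within an hour or two, leaving soreness and an inflammatory response that is strongest over roughly the first day. By day 3 the mouse enters the pool with a closed but possibly tender wound. The reported measurements come on days 6 and 7, when movement should have largely recovered, although any learning missed earlier will still show.

A sore abdomen could slow swimming and lengthen latency without affecting memory. To turn 25 seconds into 40 over the same route, however, the mouse would have to swim nearly 40% more slowly, a marked disability six days after a simple laparotomy. Slowness also explains the probe poorly. A slow mouse that knows the location takes a few extra seconds to arrive and then searches there, whereas 26% is essentially the chance level of 25%. Speed and path length from the same trials can show any small motor contribution.

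Cooling is another possibility, since an old mouse loses heat in 23–25°C water and while waiting wet. Each swim lasts at most a minute, though, and both groups meet the same water. With ordinary drying and warming between trials, an extra 15 seconds of swimming is unlikely to erase a spatial preference.

The result should be reported as impaired spatial learning and memory in aged male mice during the first week after anaesthesia plus laparotomy. Final-day latency was 15 seconds longer (40 versus 25), and target-quadrant time was 14 percentage points lower (26% versus 40%), falling to about chance. This is the effect of the combined procedure, and because all training followed surgery, the probe deficit may reflect poorer acquisition as well as retention.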